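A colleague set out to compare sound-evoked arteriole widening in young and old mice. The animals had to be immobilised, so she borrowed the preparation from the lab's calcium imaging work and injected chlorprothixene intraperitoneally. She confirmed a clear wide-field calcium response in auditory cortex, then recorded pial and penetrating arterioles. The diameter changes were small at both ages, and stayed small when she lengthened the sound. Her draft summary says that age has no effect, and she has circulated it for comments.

The summary is not yet supported, because the young controls hardly responded. The likely reason is the sedative. Chlorprothixene can remove almost all evoked arteriolar dilation while leaving wide-field neuronal signals close to normal. Her calcium check therefore could not vouch for the vessels, and longer sounds would not be expected to help. An effect of age could be entirely hidden.

I recommend repeating the experiment as follows.

1. Replace the sedative with about 1% isoflurane after a brief induction, identically at both ages. This is the essential correction. That level delays dilation but preserves or enhances it, whereas levels above about 1.5% reportedly blunt it. Do not keep chlorprothixene as a premedication, since the suppression may carry over.
2. Let resting diameter stabilise before recording.
3. Map the responsive area and tell arteries from veins, for instance by dual-wavelength intrinsic imaging.
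4. Match vessels for calibre and depth. Isoflurane delays arteries wider than 50 µm most, and deeper segments tend to respond sooner.
5. Present 80 dB white noise for 2 seconds, interleaved with silent trials.
6. Choose the peak search window and the interval between trials from pilots under the same anaesthesia.
7. Calculate 100 × (peak diameter − baseline diameter) / baseline diameter from trial averages, and tabulate baseline diameter, onset and time to peak.

Support for this advice is limited, and laboratories do not all agree, so she should first verify that young mice dilate clearly more with sound than in silence. Her existing movies also deserve a look. Unusually little spontaneous movement of the vessel walls, together with intact calcium responses, would point to drug suppression.

The revised report should state that its conclusions apply under anaesthesia. Isoflurane itself dampens responses in neuronal cell bodies, and awake imaging remains preferable for describing normal coupling.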